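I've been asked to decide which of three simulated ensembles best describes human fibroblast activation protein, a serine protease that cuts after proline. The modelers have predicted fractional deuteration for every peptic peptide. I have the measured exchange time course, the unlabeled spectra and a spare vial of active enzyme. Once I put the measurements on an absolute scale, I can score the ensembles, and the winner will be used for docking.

First I must block the active site, and confirm inhibition, before unfolding enzyme for the fully deuterated control. Otherwise it might cleave itself even in 6 M guanidine, and my ranking would silently omit proline-containing regions. I'll also deuterate an uninhibited portion, because a covalent blocker can mask the catalytic peptide. Each peptide's mass gain gets divided by its gain in the blocked control, except the catalytic peptide, which uses the unblocked one if it survives. Evidence for this risk is slim, so I'll check both against the unlabeled intensities before scoring.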